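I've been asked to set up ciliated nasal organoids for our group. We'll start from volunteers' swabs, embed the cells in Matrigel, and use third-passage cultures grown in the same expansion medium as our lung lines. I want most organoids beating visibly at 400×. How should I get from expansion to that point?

I'm tempted to assume that two tissues in one medium will reach the same starting state. But healthy growth says nothing about architecture, and a surface folded inward with no space beside it probably can't put out moving parts.

My ciliated surface will be on the inside. Our lung lines should have a cavity ready, whereas nasal spheres often lack one. If I copy the lung schedule, I could see hardly any beating and blame the swabs.

So I'll make room first. After ten days' expansion, they get four days of Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or DAPT, changed once midway. Not every lab finds this helpful, so I'll keep some directly switched wells for comparison. If day 4 shows more and wider lumens, I'll start complete PneumaCult-ALI with 10 µM DAPT, feed on alternate days, and count beating organoids on days 10–14.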